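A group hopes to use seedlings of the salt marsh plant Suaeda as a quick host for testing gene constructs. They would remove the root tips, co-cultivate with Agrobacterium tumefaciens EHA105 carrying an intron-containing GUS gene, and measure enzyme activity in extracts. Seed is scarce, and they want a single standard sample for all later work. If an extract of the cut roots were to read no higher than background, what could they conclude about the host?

Start from how the reading is made. The activity in a tube is the sum of what each piece of tissue contributes, which is its amount multiplied by its activity per unit amount. Any organ left out contributes nothing. A root extract thus reports on roots, and it can stand for the seedling only if roots are among the places where expression is detectable.

It is tempting to assume so because wounding helps, but the one does not follow from the other. When ice plant seedlings three to five days old receive EHA105 carrying pBISN1, removal of the root tip increases the fraction that stain for GUS. Their roots nevertheless stay unstained. The colour develops mainly in cotyledons and less often in hypocotyls. A background reading from roots is therefore compatible with a successfully transformed seedling.

Whether Suaeda distributes expression in the same way is not established, so the activity of each organ has to be measured. The procedure follows from the sum.

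1. Infect a single batch, with the age and wound planned for later work. This gives all the organs the same history. Age can shift the answer, as ice plant infected at seven days stains rarely and only in the hypocotyl.
2. After co-cultivation, washing and recovery, cut the seedlings into cotyledons, hypocotyls and roots, and keep the three pools apart. This matters most, because no assay can recover signal from tissue that was thrown away.
3. Take equal amounts from each pool. With amount held constant, differences reflect activity.
4. Run the intended enzyme assay on all three. Residual bacteria could add a term to the sum, but the intron prevents them from making active GUS.
5. Compare the readings and identify the strongest.

The group should withhold any verdict based on roots alone, spend one batch on this comparison, and adopt the leading organ as its standard sample.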